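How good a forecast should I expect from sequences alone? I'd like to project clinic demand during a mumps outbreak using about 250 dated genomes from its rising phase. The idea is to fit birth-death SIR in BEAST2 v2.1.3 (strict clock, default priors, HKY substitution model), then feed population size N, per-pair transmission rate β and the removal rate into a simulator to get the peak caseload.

You would be calibrating on a period governed by two parameters multiplied together, then predicting something that depends on them separately. In any such model, badly wrong pairs can match the calibration data and diverge only later. The rise of your outbreak reflects βN, whereas the height of its peak also depends on how many people are available to infect.

That argument gives no direction, but there is an unexplained tendency in that release, under default priors, to inflate N around fivefold and shrink β around tenfold. If it affects you, the simulator will have far too many susceptible people and you could overbook clinics. The errors cancel only partly in βN, so growth may be off too, and you can't simply rescale the peak.

Not every group finds this, so test it before forecasting. Build a maximum-likelihood tree, root and time-scale it using the collection dates, and fit N and β by approximate Bayesian computation (ABC) with a tree-shape kernel. That generally gets closer on these two, while BEAST2 remains preferable for removal and sampling. Next, simulate outbreaks with known peaks, draw 250 sequences from each rising phase, and put the alignments through both pipelines. Base your forecast on the estimates that recover N, β and the peak in that test.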